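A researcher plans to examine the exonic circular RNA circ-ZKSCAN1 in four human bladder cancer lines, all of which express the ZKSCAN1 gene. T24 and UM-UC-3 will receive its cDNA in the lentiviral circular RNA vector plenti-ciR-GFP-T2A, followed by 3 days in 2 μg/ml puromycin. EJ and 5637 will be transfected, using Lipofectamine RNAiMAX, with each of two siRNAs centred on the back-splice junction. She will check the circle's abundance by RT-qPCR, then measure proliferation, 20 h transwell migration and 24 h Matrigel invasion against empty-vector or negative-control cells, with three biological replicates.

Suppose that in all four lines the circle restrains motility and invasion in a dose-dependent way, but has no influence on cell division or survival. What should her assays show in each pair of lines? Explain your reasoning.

I start with what each manipulation does to the circle. The vector supplies flanking sequences that promote back-splicing, so it should raise the level in T24 and UM-UC-3. The siRNAs should lower it in EJ and 5637, since exonic circles are mostly cytoplasmic and accessible to RNA interference. With a dose-dependent effect, those changes should push motility in opposite directions.

My main concern is that the circle shares exons with linear ZKSCAN1, so she might also alter the parent gene's expression. However, an siRNA centred on the back-splice junction matches the linear message over only about half its length, which is generally insufficient for cleavage. The vector acts away from the native locus, and its linear by-products would lack the full coding sequence. To overturn the prediction, the parent protein would have to change substantially and oppose the circle's effect, which seems unlikely. Measuring the circle with divergent primers and the mRNA with primers outside the circularized exons would readily confirm this.

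I also wonder whether cell number could distort the transwell counts over 20 to 24 h. Here the circle affects neither division nor survival, and the controls undergo the same selection or transfection. Equal numbers of viable cells should therefore remain comparable, leaving movement as the source of any difference.

I expect T24 and UM-UC-3 to show more circle by RT-qPCR, with fewer migrating and invading cells than their empty-vector controls. EJ and 5637 should show less circle, with more migrating and invading cells than their negative controls. Both siRNAs should act in the same direction, and the one giving deeper knockdown should have the larger effect. Proliferation should match the controls in all four lines, while the size of the motility changes will depend on each line's starting level and how far she shifts it.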